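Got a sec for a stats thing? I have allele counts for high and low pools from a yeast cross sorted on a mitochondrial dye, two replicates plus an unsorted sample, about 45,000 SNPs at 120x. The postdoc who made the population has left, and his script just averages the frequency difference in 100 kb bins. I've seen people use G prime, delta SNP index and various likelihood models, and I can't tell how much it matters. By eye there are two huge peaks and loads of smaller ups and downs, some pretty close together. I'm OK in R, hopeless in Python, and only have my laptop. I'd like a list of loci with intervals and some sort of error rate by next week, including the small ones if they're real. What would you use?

I'd use QTLseqr, an R package on GitHub that runs both G prime and delta SNP index on a laptop. Methods will agree on your huge peaks, while replication matters more for the small ones.

1. Drop SNPs with depth below about 40 or above twice the median, or unsorted frequencies outside 0.2 to 0.8. Orient all alleles to the same parent.
2. Run G prime on each replicate separately, with windows around 30 kb, checking 20 and 50 too. Your 100 kb bins can merge neighbours. G prime ignores direction, so also smooth G with the sign of the frequency difference to keep opposing neighbours distinct.
3. Call loci that pass a 5% false discovery rate in both replicates with the same direction, and list those passing once as provisional. That rate, from unsigned G prime, is approximate and applies to SNPs, not loci.
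4. Run high against high and low against low at the same G prime cutoff. Peaks there give a rough count of false loci per comparison.
5. Report the significant spans, labelled as such, since they aren't confidence intervals for position. Split close peaks only if both replicates show the dip or their signs differ.

Try to find out how many segregants founded the population. If there were few, or both sorts shared a bottleneck, chance bumps can replicate. Broad departures from 50% in the unsorted sample are the warning sign.

If the population had only one meiosis, linked opposing alleles may cancel and go undetected. Should you later need more loci, try two rounds of unselected intercrossing before sorting. This doesn't help every cross, so check against your current pools.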